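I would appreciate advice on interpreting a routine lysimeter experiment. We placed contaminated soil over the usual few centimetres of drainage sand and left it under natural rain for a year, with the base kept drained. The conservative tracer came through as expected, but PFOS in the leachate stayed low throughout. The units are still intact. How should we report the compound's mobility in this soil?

Low readings like these arise either when soil holds PFOS or when drained sand beneath it catches PFOS at air-water interfaces, which your tracer ignores. Multiply the sand's thickness in centimetres by 65 mm to estimate the drainage needed for breakthrough. If that exceeds about a tenth of your total, leachate alone may understate mobility.

The factor is uncertain severalfold, so extract the sand with its pore water and count that PFOS as leached. Next time, omit the bed or size it against expected drainage, and test the base with PFOS under unsaturated flow.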